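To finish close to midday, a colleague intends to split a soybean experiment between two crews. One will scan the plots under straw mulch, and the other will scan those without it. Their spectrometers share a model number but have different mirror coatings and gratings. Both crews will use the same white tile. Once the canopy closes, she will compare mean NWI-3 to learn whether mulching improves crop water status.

**Review:** Each treatment has its own instrument, so any disagreement between instruments would be credited to the mulch. Sharing a tile does not assure agreement. In wheat, two configurations differing in mirrors and grating give offset NWI-3. The evidence is a passing report and doesn't cover soybean, so she should measure the difference in her crop.

The crews should first scan the same plots at the same moment, from well watered to dry, each working exactly as it will in the experiment. She should graph the difference for each pair against the pair's average and compare it with the smallest mulch effect she cares about. Tight replicates and strong correlation cannot answer this question.

Negligible differences permit pooling. For a steady difference that matters, a mean adjustment is the first thing to try, while one that changes with the index calls for trying a fitted line. Either needs testing on other plots, ideally on another day, with the remaining error included in the mulch estimate. If the crews can't establish agreement or a verified correction, she should measure both treatments with one instrument.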